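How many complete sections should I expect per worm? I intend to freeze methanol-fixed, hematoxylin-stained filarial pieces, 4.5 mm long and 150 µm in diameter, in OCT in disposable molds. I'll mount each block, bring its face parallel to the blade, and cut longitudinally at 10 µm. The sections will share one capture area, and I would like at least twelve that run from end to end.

Notice that the thing you will align is different from the thing you want to cut. That hardly matters for a stout object. For a narrow one, the depth common to both ends shrinks by its length times the tangent of any hidden tilt, and there is little depth to spare.

Your worm need not freeze parallel to the block face, so 15 sections is a ceiling. The yield is about (150 − 4,500 tan θ)/10, which gives seven at 1° and none at about 1.9°. Twelve requires a tilt below roughly 0.4°. I can't predict the angle in any given block, but a tilted one will show a short profile that travels along the worm from section to section. Bowing gives separate islands.

To get nearer the ceiling, transfer each piece onto OCT that you have already sectioned flat on the chuck. Keep the head locked and mark the chuck so that it returns to the same rotation. Remove the old OCT in the cold, since a lump underneath brings the tilt back. Let a bowed piece soften just enough to settle, cover with chilled OCT and freeze promptly. Limited evidence suggests that this makes intact series easier to obtain without harming RNA in fixed worms, so compare RNA integrity on spares with and without the transfer.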